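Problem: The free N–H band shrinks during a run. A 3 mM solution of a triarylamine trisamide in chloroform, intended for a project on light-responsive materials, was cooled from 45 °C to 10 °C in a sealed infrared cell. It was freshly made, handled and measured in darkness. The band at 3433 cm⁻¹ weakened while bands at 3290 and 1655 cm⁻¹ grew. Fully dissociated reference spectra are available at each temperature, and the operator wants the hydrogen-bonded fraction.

Read the loss as hydrogen bonding. It would give only an upper bound if light had partly oxidised the triarylamine, because radical cations and the neutral molecules associated with them also deplete this band. This solution was fresh and stayed dark, so that cause is absent.

Integrate the free band to obtain A and calculate α = 1 − A/(cℓε). Here c is total molecular concentration, ℓ is path length, and ε is the integrated molar absorptivity of the dissociated reference at that temperature. Report α as the estimated bonded fraction.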